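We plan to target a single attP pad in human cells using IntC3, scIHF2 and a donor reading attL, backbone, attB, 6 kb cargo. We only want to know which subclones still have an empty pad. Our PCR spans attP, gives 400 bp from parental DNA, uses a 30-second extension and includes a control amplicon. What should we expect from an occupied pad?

Your donor offers the enzyme two ways in, and an assay built around one product can miss another. IntC3 tends to join attP to attL instead of its natural partner attB, bringing the backbone along, so a screen for attB junctions could reject targeted clones.

Your question, however, has the same answer by either route. With or without the backbone, insertion puts at least 6 kb between your primers, and there is no second pad to supply the short product. Expect an occupied pad to give the control band and no 400 bp band. Run the PCR as planned, and score subclones that keep both bands as still having an empty pad.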